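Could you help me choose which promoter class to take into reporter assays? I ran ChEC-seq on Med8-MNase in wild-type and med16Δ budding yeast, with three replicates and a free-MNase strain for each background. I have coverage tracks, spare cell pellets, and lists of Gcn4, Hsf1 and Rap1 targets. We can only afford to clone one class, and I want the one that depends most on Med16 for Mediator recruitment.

Your choice depends on the denominator, so settle that before ranking anything. The deletion may change how much free MNase is made and how readily it cuts. If the control alone doubles at promoters after depth scaling, dividing by it makes intact recruitment look halved, and you could clone the wrong class.

Blot your pellets for both MNase proteins and overlay the scaled control tracks. If either check shows a genotype difference, use transcription end sites (TESs) as an internal reference. They are accessible, should lack Mediator, and received the same digestion as the promoters.

For every gene, sum the 500 bp upstream of the transcription start, respecting strand (U), and the 500 bp centered on its TES in that library (T). Convert to counts per million, average concordant replicates, and calculate E = log2(U/T). Rank your classes by median E(mutant) − E(wild type).

Score free MNase separately, without subtracting it. Its E should stay low and steady, well below wild-type Med8. Set aside any class where it shifts as much as the fusion.

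Validation of this approach is limited, and a scarcer fusion would leave losses ambiguous, so confirm the leading class by ChIP before cloning.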